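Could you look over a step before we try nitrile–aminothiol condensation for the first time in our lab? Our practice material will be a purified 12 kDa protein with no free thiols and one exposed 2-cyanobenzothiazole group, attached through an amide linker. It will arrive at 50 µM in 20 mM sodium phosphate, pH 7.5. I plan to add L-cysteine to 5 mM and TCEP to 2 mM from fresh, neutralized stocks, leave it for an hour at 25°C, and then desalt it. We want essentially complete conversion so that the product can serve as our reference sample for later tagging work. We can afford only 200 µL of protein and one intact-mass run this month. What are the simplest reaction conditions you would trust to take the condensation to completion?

Your reaction has plenty of speed in hand. Cyanobenzothiazoles condense with cysteine at roughly 9 per molar per second near neutral pH. At 5 mM, that gives 9 × 0.005 = 0.045 per second, or a half-life of 0.693/0.045, about 15 seconds. Your group is exposed, so burial is unlikely to slow it much.

Could it stall or reverse? The initial thiol addition is reversible, but ring closure releases ammonia and gives a thiazoline that should survive desalting at this pH. Phosphate doesn't compete, nitrile hydrolysis is slow, and neutralized stocks won't overwhelm your buffer.

The remaining question is what else the reagents could do. Having no free thiols doesn't mean your protein has no disulfides. If it has any, 2 mM TCEP might open them, and abundant cysteine might exchange with them. Reduction adds only about 2 Da per bond, so you could overlook a damaged reference in your single mass run.

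TCEP is there only to keep cysteine reduced, and fresh cysteine in large excess should lose little to air in an hour. You can therefore omit it and use less cysteine. At 1 mM, you still have 1,000/50 = 20 equivalents and a half-life of 0.693/(9 × 0.001) = 77 seconds. Even a fivefold slower reaction gets 3,600/(5 × 77), or about nine, half-lives.

I would use 1 mM fresh, neutralized L-cysteine without TCEP in your existing buffer for one hour at 25°C, then desalt promptly. Expect essentially one product, heavier by cysteine minus ammonia, 121 − 17 = 104 Da. I am confident about complete conversion, although some exchange remains possible if your protein has an unusually exposed disulfide. If you know it has no disulfides, your original recipe should work equally well.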